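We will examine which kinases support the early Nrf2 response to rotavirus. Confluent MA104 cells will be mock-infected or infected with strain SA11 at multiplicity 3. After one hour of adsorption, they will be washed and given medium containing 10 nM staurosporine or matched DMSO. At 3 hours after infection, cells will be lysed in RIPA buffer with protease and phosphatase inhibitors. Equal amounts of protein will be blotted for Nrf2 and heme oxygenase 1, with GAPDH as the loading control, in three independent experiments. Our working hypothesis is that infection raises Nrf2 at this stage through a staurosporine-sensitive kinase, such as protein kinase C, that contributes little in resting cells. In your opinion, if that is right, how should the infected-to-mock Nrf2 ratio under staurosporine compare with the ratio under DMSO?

Let's write down the two ratios. Under DMSO, infection raises Nrf2, so infected over mock is above 1. If the responsible kinase does little at rest, staurosporine should leave the denominator roughly alone while lowering the numerator.

Could we get that pattern just by harming the cells? Staurosporine is a familiar inducer of apoptosis, and a short-lived protein like Nrf2 would fall before GAPDH if synthesis failed. But rapid killing usually takes roughly hundreds of nanomolar to micromolar concentrations. We are giving 10 nM for only two hours to a confluent monolayer, early in infection, so substantial toxicity is unlikely. The drug-treated mock would also reveal any general loss of Nrf2.

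What about timing? We add the drug after adsorption, so it should have little effect on attachment and initial entry, but the kinase gets an hour's head start. Nrf2 normally turns over within tens of minutes, so two hours should allow much of that early gain to decay. The head start, together with incomplete inhibition at this low dose, could leave some induction without changing the direction of the effect.

If the hypothesis is right, we should see a smaller infected-to-mock Nrf2 ratio under staurosporine than under DMSO, moving towards 1, with mock levels little changed. Heme oxygenase 1 should follow in the same direction, though perhaps weakly at 3 hours because it must first be transcribed and translated. That would support a staurosporine-sensitive kinase, without singling out protein kinase C.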